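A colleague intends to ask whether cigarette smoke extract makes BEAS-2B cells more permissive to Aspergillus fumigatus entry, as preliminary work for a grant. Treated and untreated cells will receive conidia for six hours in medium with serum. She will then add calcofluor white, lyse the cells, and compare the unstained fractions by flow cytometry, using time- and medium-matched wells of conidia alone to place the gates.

A quick comparison could mistake a difference in staining for an effect of smoke on entry. In serum, most conidia on BEAS-2B cells register as calcofluor-negative while still external, so even her matched cell-free gates will badly overstate uptake.

She should add conidia already labeled with calcofluor, fix after coculture, stain host membranes with fluorescent wheat germ agglutinin, and acquire full-depth confocal z-stacks. The comparison that belongs in the grant is the percentage of cell-associated conidia lying inside cells in three dimensions, with and without extract.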